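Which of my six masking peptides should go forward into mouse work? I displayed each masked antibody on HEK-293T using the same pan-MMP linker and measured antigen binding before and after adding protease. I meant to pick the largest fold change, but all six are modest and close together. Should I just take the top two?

Don't choose yet. Your cells express MMP-2, -11, -15, -16 and -17 and may have unmasked nearly everything beforehand, flattening the ranking. Marimastat would probably leave enough background to obscure good masks.

Retest with length-matched 3C linkers, which 293T cannot cut. If background falls, repeat your screen in cells lacking all five MMP genes. Advance masks with the lowest expression-normalized (undigested − mock)/(unmasked − mock) that also recover binding after digestion. The knockout evidence is thin and other groups' outcomes vary, so confirm that each candidate's leak matches its 3C counterpart.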